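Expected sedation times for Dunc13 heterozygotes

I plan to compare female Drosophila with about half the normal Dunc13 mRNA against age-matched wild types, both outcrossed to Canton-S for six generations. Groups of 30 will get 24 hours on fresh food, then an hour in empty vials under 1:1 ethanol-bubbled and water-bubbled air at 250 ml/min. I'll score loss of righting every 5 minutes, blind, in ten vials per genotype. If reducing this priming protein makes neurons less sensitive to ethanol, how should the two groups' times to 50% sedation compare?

I'm starting from what this assay assumes. Vapour sedation was developed for ordinary adult flies, and it treats time as a stand-in for internal dose. That works when the groups have similar size, ventilation and ethanol metabolism, and can right themselves normally when sober. Do these heterozygotes qualify?

Slower uptake or faster clearance would delay sedation without any change in neural sensitivity. But Dunc13 is a presynaptic priming protein with no direct role in ethanol metabolism or cuticle formation. An indirect effect through activity or spiracle control is conceivable, but it would have to shift ethanol accumulation by about as much as the sedation time shifts. With sex, age, feeding and background matched, I think that is unlikely. Measuring internal ethanol after a fixed exposure would confirm it, but I wouldn't change the prediction on that account.

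I also wonder whether reduced transmitter release could weaken righting and make the flies drop early. Complete loss of Dunc13 cripples transmission, but half the mRNA should leave enough reserve for such a simple reflex. A deficit large enough to reverse the result would probably be obvious at the first scoring point.

So the assay suits these flies, and I expect the heterozygotes to take longer to reach 50% sedation than the wild types, with their curve shifted to the right. Half the mRNA doesn't imply twice the time, and the size of the delay can't be derived from these details. Any vial that hasn't reached 50% by the end should be recorded as over 60 minutes.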